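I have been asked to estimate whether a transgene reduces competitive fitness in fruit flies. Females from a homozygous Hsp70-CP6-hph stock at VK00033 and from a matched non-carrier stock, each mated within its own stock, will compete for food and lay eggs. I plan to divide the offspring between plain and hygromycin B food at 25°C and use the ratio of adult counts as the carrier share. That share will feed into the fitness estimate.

My ratio measures carrier share only if the drug spares carriers. These homozygotes need heat shock during development to tolerate selection, so unheated vials would make drug deaths look like a fitness cost. It is no help that G418, puromycin and blasticidin markers manage on basal Hsp70 expression at this site.

An nptII version on 350 µg/mL G418 would avoid heating, but the question concerns this transgene. I will therefore start the readout vials at 25°C and, 24 hours in, bathe them three-quarters deep at 37°C for 30 minutes. I will repeat that every two days for a week, then rear for two more weeks with no parents present. The drug-free vials get solvent and identical baths, since heat can itself kill flies.

Beforehand I will put each pure stock through that schedule on solvent and on doses covering at least 35 to 65 µg/mL. I need the lowest dose that removes all non-carriers with carrier survival essentially unchanged. I will calculate fitness only from heated counts at that dose.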